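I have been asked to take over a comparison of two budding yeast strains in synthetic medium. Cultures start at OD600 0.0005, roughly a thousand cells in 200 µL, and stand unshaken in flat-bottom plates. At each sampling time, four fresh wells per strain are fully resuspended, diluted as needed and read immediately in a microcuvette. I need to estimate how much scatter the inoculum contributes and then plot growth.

Does the thin start matter here? It does when a reader looks through settled microcolonies, because their positions change the signal. I would then want a lawn, starting near OD600 0.01. These samples are resuspended before measurement, however, so where the cells grew cannot affect the optics. Ordinary counting statistics apply to the inoculum: its relative sampling error is 1/√1000, or about 3%, with pipetting and instrument error on top. I will keep the protocol, subtract blanks, correct for dilution, and plot each strain's mean and standard deviation over time.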